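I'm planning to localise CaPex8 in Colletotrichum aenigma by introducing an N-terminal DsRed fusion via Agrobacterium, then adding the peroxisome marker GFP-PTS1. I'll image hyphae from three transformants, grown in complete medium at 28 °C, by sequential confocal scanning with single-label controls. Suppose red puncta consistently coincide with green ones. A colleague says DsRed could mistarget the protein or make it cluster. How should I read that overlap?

I picture the fusion leaving the ribosome with DsRed at its front and its C-terminus free. Fungal Pex8 proteins typically carry a PTS1-type signal at that free end, so Pex5 can still collect it. DsRed may tetramerise while it waits, but peroxisomes import folded proteins and even oligomers. Its chromophore matures slowly, so I mostly see older molecules that have had time to arrive.

Could it be sent there artificially? DsRed has no peroxisomal signal of its own, so interference would more likely strand the fusion in the cytosol. Aggregates there would give red puncta lacking green. To mimic consistent overlap, they would have to capture GFP-PTS1 or stick to peroxisomes throughout all three transformants, which seems unlikely. Clustering inside peroxisomes could change their appearance, but the protein would still have reached them.

Immature DsRed can also fluoresce green, potentially overlapping with itself, but my red-only control would expose that at the same settings.

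I would therefore read the overlap as good evidence that CaPex8 localises to peroxisomes in these hyphae. It does not distinguish matrix from membrane or show that the fusion is functional, but my colleague's concern does not overturn the localisation.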